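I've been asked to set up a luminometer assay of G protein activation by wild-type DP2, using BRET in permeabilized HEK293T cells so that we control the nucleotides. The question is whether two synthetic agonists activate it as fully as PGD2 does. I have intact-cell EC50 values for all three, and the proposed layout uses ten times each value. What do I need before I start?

A rushed result could label a full agonist partial just because I underdosed it. DP2 can lose around 30-fold in potency in this kind of assay after permeabilization. The readout is amplified, so I can't equate that with an affinity change. Results aren't uniform across labs either, which means checking our cells.

I need a working assay first. I expect much smaller signals and a baseline that already looks activated. I'll titrate GTP around 1 µM and subtract the GTP-only response. Separate wells will get apyrase and no added GTP to confirm permeabilization. I want an agonist response beyond GTP alone, and none with apyrase.

Then comes the test that matters most. Intact and permeabilized cells go on the same luminometer with matched buffer and albumin. For each agonist, I'll give ten times its intact-cell EC50, follow with a saturating dose, and divide the first response by the second. The ratio counts only if intact cells reach about 90% or more and another addition does nothing in either preparation.

If the permeabilized cells respond but come up short, I'll run 0.3 to 1,000 times the intact-cell EC50 and fit the entire curve. If they're nearly flat, I'll go to the raw baselines before spending more ligand, which can't fix an unresponsive readout.

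Is all this certain to work? No. Getting the GTP right won't restore potency, the synthetic agonists may shift by different amounts, and the signal could be too small to fit. A wider range helps only if the preparation responds, and I need to see a plateau before calling anything a maximum.

So the pilot plate comes first. Wherever both preparations reach about 90%, I'll keep the proposed range. Wherever the permeabilized cells respond but miss it, I'll compare agonists at plateau doses from their new curves.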